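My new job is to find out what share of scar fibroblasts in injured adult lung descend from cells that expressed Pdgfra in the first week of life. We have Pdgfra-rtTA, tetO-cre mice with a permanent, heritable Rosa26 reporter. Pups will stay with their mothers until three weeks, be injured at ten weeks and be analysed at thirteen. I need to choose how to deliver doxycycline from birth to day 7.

Most people would worry about the label fading over three months, but the reporter change is permanent and passes to daughter cells.

I'm more concerned that one early marking step has to catch an entire population. Whatever it misses will later be indistinguishable from an outside source, and so will all the descendants. I remember this from cortical development, where small tracer injections miss the earliest-born neurons. Put all the untraced cells in the other projection class, and the birth order can come out backwards.

For me, each Pdgfra cell left unrecombined could found a patch of unlabelled scar. I'd underestimate the neonatal contribution and go hunting for another progenitor.

The easy choice would be medicated chow for the mothers, but that alone is said to label newborns much less well, probably because the milk contains too little drug. It's only one laboratory's observation, but I can't repair the labelling at thirteen weeks. I'll inject every pup intraperitoneally with 100 mg/kg on the day it's born, then keep the dam on 625 mg/kg chow until day 7. I'll also take a few pups that day and score the reporter in PDGFRα-positive cells before committing the rest to injury.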